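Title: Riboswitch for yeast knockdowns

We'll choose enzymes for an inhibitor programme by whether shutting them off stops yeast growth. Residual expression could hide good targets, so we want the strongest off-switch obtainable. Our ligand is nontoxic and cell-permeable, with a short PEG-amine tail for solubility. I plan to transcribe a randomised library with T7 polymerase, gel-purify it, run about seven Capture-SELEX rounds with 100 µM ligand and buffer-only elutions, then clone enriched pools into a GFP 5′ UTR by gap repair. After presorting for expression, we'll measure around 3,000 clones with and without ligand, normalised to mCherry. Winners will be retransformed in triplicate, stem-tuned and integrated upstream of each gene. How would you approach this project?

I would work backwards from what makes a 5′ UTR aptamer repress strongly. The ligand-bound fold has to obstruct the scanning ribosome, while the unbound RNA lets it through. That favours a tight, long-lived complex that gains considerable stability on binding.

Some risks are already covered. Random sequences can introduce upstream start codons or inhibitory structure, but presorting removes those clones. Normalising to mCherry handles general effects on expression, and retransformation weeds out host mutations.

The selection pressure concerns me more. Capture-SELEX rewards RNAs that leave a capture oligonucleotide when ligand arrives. Could a strong roadblock fail that test? It could if its docking sequence is tucked into its own structure, because it would never anneal well and would be lost in the washes before meeting ligand. The ribosome imposes no such requirement. Capture could therefore deliver many respectable switches while excluding the strongest, which matters when leakage hides targets.

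Your PEG-amine tail allows a selection that avoids hybridisation altogether. Most column binders will probably not switch, but you can afford to look for exceptions, since 1,500 clones will very likely include a sequence present at one in 500.

I would run roughly ten rounds of ligand-column SELEX alongside capture, keeping the arms separate. Give at least half the screen to late column pools, even if their median repression is negligible, and retransform and stem-tune the best individuals from either arm.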